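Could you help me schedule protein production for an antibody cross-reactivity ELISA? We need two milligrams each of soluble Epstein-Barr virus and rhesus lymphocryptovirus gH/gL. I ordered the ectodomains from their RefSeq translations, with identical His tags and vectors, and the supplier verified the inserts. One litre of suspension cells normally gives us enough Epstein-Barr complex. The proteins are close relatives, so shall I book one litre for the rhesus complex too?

Hold that booking, because your rhesus construct will probably yield far less. The original RefSeq gH contains three extra bases near codon 614, probably from misassembly. The frame survives, but a cysteine is lost and expression suffers severely. The supplier confirmed only that the insert matches your order.

1. Obtain the independent long-read sequence from the same rhesus strain. The submission behind RefSeq does not count as a second source.
2. Align its gH with your design and several homologues, examining every difference. Near 614, look for an extra residue, a new proline and the missing cysteine.
3. If your design has these changes, reorder it from the resequenced version.
4. Transfect small cultures with old rhesus, corrected rhesus and Epstein-Barr gH, each with gL. Compare dilution series on an unsaturated anti-His blot.
5. Purify the corrected pilot and calculate the litres needed as two milligrams divided by the recovered milligrams per litre, plus a margin.

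There is no established fold improvement to budget with, and the corrected protein may still differ from its relative. Let the pilot set the volume.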